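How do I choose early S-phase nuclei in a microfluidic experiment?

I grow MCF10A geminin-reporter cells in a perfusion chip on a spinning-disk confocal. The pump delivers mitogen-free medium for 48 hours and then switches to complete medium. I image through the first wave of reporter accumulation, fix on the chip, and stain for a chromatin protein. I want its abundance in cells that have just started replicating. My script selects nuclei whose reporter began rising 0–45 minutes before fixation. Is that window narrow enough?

The width is fine, but the window probably comes too soon. The rise marks APC/C-Cdh1 inactivation. Although this roughly coincides with replication in cycling MCF10A, detectable synthesis follows about an hour later in the first cycle after starvation. Most of your selected nuclei would probably have G1-like EdU levels, whether grown on a chip or a plate.

Run one released channel and one continuously fed channel. Film both, perfuse EdU for 10–15 minutes while many cells are entering S phase, fix at once, and match nuclei to tracks. Find each onset, t0, by fitting F(t) = a + b·t + c·max(0, t − t0), and use that same fit in your selection script. Sort cells into 20–30 minute bins of time since onset, ideally with over 50 each. The delay, d, is where median EdU climbs and remains above the reporter-low G1 level. It should be near zero in the fed channel.

Then select cells from d to d + 45 minutes past onset. You could provisionally use 60–105 minutes and say so, but support for the hour is thin, so check it across replicate chips.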